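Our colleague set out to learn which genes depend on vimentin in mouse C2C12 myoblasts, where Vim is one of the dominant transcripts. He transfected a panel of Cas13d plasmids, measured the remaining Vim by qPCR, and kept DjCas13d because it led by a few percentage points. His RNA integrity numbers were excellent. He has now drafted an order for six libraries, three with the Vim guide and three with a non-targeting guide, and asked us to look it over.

The order should wait, because Vim's abundance calls for hfCas13d. Target-bound Cas13d also cleaves bystander RNAs, and more target means more active enzyme. With such transcripts, DjCas13d can raise or lower hundreds of genes while leaving rRNA apparently untouched. His integrity numbers would miss this, and so would his control, in which the enzyme is never activated. We recommend these steps.

1. Record Vim's transcripts per million in these myoblasts. Anything in the top 5% is risky, and no safe threshold is known.

2. Rebuild with hfCas13d and the same spacer, accepting slightly less knockdown. This matters most. If depletion is poor, screen more guides. Reducing DjCas13d is no remedy, since distortion can persist with little protein and modest knockdown. CasRx also has strong collateral activity.

3. Co-express a fluorescent reporter that the guides do not target. After 24 to 48 hours, calculate signal with the Vim guide divided by signal with the non-targeting guide, separately for each enzyme. A value reproducibly below one points to collateral cleavage, as do extra bands beneath the 28S rRNA. A normal value does not prove specificity.

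4. Give all six libraries to hfCas13d, three per guide.

5. In the reads, see whether reporter or Cas13d transcripts dropped in the Vim samples. If he later sequences both enzymes at similar knockdown, he should distrust changes unique to DjCas13d.

6. Verify key genes without Cas13, for example by siRNA, because even hfCas13d can cut bystanders when a target is extremely abundant.

His panel also cannot show which enzyme is intrinsically stronger unless he titrates the plasmids to equal protein levels.

The preference for hfCas13d rests on transient transfection of few cell lines and targets, and findings elsewhere are mixed. He should therefore run step 3 in his own myoblasts, and repeat it if he moves to viral delivery or muscle tissue.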